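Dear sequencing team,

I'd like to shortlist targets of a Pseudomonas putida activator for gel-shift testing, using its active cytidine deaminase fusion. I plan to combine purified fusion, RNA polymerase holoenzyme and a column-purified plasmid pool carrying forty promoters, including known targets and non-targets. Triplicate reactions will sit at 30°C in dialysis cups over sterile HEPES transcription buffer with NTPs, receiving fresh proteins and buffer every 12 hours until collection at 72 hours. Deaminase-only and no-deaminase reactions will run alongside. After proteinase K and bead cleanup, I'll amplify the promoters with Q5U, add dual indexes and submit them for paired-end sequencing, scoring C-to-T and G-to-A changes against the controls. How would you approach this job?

Your readout depends on uracils forming near the bound activator and surviving until amplification. Commonly used cytidine deaminases need single-stranded DNA, which would be a concern with plasmid alone, but holoenzyme and NTPs provide open complexes and transcription bubbles. A purified system should have little uracil excision, and Q5U reads through uracil, so edited molecules should be retained. Scoring both C-to-T and G-to-A captures both strands.

Three days at 30°C could exhaust a closed reaction. Here, dialysis supplies NTPs and removes pyrophosphate, fresh protein replaces lost activity, and sterile buffer changes limit microbial growth. Any RNase carried over from the plasmid columns matters little, because you are measuring DNA. Gradual nicking could reduce promoter opening, but your known targets will show whether enough signal accumulated.

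The comparison with free deaminase deserves the most thought. The fusion may differ in catalytic activity or nonspecific DNA affinity, so their backgrounds need not match exactly. However, your known non-targets share a tube with the candidates and will expose a general shift. The deaminase-only reactions account for promoters that are readily edited through sequence context or basal transcription, while the no-deaminase reactions cover spontaneous deamination and amplification or sequencing errors. The activator may also increase editing by stimulating transcription, but that still points towards a target. It means editing is not a direct measure of affinity, which is acceptable when gel shifts will test binding.

We would go ahead as planned, sequencing the indexed amplicons and shortlisting promoters whose excess editing separates them from the known non-targets. We are fairly confident the design suits that purpose. Some risk remains of missing weak targets or those with few editable cytosines, but it does not justify changing a shortlisting experiment.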